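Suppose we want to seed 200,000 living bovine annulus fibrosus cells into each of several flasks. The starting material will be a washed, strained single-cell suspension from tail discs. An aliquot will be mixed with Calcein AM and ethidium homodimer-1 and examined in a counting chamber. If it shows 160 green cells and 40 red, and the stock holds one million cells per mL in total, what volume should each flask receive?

Let the chamber contain L living and D dead cells. If a fraction p of the living cells turns green and a fraction q of the dead cells turns red, the counts are G = pL and R = qD. The measured live fraction is therefore

G/(G + R) = pL/(pL + qD).

This equals the true fraction, L/(L + D), when p and q are equal.

In directly stained pieces of bovine outer annulus, p is very small while damaged cells still label, so healthy tissue appears almost wholly dead. Here the sample consists of separate cells mixed into the dye. No matrix stands in the way, and there is no outer layer of cells to consume dye before it reaches an interior. Both p and q are close to one, and the usual ratio holds.

The live fraction is 160/(160 + 40) = 0.80, giving 800,000 living cells per mL. The required volume is 200,000/800,000 = 0.25 mL. Take the count as it stands and pipette 250 µL into each flask.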